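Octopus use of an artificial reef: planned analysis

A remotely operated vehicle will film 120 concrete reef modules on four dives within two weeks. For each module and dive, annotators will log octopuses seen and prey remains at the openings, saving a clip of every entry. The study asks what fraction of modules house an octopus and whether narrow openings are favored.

Pooling entries would tend to overstate occupancy, since shells outlast residents and filmed animals may be passing through. We will grade every clip. An octopus clearly settled inside a den is unambiguous, whereas other sightings and prey remains are ambiguous. Each sign and grade will form a binary series with detection probability z·p_s + (1−z)·f_s, where z is module occupancy and p_s and f_s are that series' true and false detection rates. Setting f_s = 0 for den sightings confirms some modules, making both rates estimable for the other series. A refit with stricter grading will test that rule.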